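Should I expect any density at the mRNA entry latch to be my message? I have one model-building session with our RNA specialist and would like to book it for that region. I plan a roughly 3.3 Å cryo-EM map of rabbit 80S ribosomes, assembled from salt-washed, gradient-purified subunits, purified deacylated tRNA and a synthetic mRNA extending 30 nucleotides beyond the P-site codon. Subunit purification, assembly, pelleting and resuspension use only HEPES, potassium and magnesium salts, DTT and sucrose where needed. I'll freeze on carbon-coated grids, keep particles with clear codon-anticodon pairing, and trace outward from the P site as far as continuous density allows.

The latch lies roughly ten nucleotides downstream of the start of the P-site codon, and the message reaches solvent at around fifteen. With 30 nucleotides beyond that codon, yours is long enough to pass right through. So there is good reason for it to be there, and what matters is whether anything else could take its place.

In rabbit ribosomes the obvious candidate is SERBP1, which runs along the mRNA channel of dormant 80S particles and could be mistaken for a poorly resolved strand. But you are rebuilding ribosomes from salt-washed, separated subunits, which should deplete it along with other bound factors. You are also keeping particles with clear codon-anticodon pairing, which selects against the dormant state. Leftover cellular mRNA is unlikely to contribute much, since splitting and purifying the subunits should release it.

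A polyanion such as heparin could lodge in a basic channel and resemble an RNA backbone, but none appears in your buffers from subunit purification onward. Nor are you adding polyamines. HEPES, DTT, sucrose and ions might account for an isolated blob, but they would not make a continuous chain joined to the P-site codon. The carbon film adds background and may favour certain orientations, without putting a strand inside the channel.

The remaining risk is disorder. Downstream mRNA is often less well resolved than the paired codon, particularly with an empty A site and a mobile 40S head, so 3.3 Å overall may give you only a backbone path at the latch, or a trace that fades before it. Your rule of building outward only as far as continuous density allows already handles this, because a detached patch would stay unassigned. Deciding how much weak RNA density will support is also a good use of a specialist's time.

You can reasonably expect density running continuously from the P site through the latch to be your message, though you may not be able to read its bases. Book the session for that region.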